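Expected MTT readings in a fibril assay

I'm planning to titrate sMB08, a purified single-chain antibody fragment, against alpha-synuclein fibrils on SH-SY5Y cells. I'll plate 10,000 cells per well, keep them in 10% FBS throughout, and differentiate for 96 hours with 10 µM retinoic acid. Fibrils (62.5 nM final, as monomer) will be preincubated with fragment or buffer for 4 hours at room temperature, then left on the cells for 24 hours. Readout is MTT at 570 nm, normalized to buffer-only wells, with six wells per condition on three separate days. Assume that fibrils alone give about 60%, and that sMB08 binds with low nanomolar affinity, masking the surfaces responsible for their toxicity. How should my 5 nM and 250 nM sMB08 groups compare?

The ratio of fragment to fibril matters most here. At 5 nM, sMB08 can occupy at most 8% of your 62.5 nM subunits, however tightly it binds. Coverage of exposed sites could be somewhat higher if many are buried. At 250 nM, you have a fourfold excess, far above the dissociation constant, and four hours is ample for binding.

Could the fragment raise the reading simply by being extra protein? For a fragment of roughly 27 kDa, 250 nM is about 7 µg/mL, against roughly 4 mg/mL of serum protein. An increase of about 0.2% is far too small to feed the cells or provide meaningful additional nonspecific shielding. Adsorption to the preincubation tube could remove some fragment, but it would mainly weaken the low dose, which already has little coverage.

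MTT itself also deserves thought, because amyloid fibrils can alter formazan trafficking and lower the signal without killing cells. Your 60% therefore need not mean 40% cell death. That effect still depends on fibrils interacting with cells, however, so masking their active surfaces should relieve it and preserve the ordering of your groups.

Expect the 5 nM group to stay near fibrils alone, roughly 60–65%, and the 250 nM group to be clearly higher, roughly 90–100% of buffer controls under your masking assumption. Describe this as dose-dependent protection against the fibril-induced loss of MTT reduction.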